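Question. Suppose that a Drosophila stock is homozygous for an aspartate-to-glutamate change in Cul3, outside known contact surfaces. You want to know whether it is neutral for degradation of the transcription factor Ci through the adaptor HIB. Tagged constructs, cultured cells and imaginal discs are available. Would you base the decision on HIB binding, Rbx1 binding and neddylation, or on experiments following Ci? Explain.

Model answer. The first option infers a completed process from its preliminaries. Because things can stall after those preliminaries, this overcounts completions. Pathologists meet the same reasoning error in MYC-driven mouse prostate tumours: glands lose their muscle coat before they invade, so counting every bare gland as invasive inflates the cancer tally.

Here the preliminary is building a neddylated ligase, which must still capture Ci and ubiquitinate it. Stopping at assembly could overestimate activity and wrongly certify the stock as normal.

In human CUL3, a conservative substitution away from known interfaces can spare all three properties while impairing degradation, apparently because the adaptor binds its substrate more weakly. The evidence is limited to one variant and substrate, so in flies this is a suspicion to test, and the second option tests it.

Compare Ci levels in cells given vector, wild-type Cul3 or variant, matching Cul3 and HIB expression. Under brief proteasome inhibition, which evens out the available Ci, measure how much comes down per unit of HIB with each cullin. Then deplete Cul3 and HIB separately in variant and control discs, examining a region where HIB normally limits Ci. A working pathway should let Ci rise. If it rises only in controls despite effective depletion in both, withhold the neutral label.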